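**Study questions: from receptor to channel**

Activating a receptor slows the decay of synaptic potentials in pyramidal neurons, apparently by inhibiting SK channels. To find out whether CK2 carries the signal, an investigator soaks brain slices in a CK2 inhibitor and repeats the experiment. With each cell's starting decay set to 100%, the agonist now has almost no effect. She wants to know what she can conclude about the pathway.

**1. Has she shown that CK2 is required?**

She has not. CK2 inhibitors can slow decay themselves, through an action that persists without functioning SK channels. An already lengthened potential may change little even though the receptor still inhibits SK. Calling that starting value 100% erases the clue.

**2. Which experiment would answer her question?**

She should measure SK current after at least an hour in vehicle or inhibitor, testing TBB and TMCB separately at 10 μM. Using perforated patch with sodium and KCNQ currents blocked, she steps from −50 to +10 mV for 100 ms and measures the tail on return. Readings at baseline, in agonist and in 100 nM apamin give F = (I_agonist − I_apamin)/(I_baseline − I_apamin). Movement toward 1 relative to vehicle supports CK2 dependence. Unchanged F argues against it, without excluding partial or spine-restricted effects.

**3. Must her inhibitor be distorting the EPSPs?**

No, findings differ between laboratories. She should compare unnormalized baselines and apply inhibitor to fresh cells for 20–30 minutes, with and without apamin. Decay remains useful supporting evidence if the inhibitor leaves it unchanged.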